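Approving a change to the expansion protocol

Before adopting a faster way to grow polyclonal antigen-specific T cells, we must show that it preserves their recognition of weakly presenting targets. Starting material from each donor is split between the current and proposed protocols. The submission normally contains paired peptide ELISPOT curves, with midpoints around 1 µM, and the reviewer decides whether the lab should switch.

1. Require titrations reaching about 10 pM. Losing rare, highly avid clones removes the low-dose tail while the majority holds EC50 nearly steady.
2. Within each donor, compare the weakest dose still yielding twice the no-peptide count, because this tracks the tail.
3. Check for similar backgrounds and express each curve relative to its plateau, since a smaller response can mimic lost sensitivity.
4. Withhold approval if the scaled tail consistently disappears, even when EC50s agree. Confirm the loss in a second run, as this measure is not well established.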